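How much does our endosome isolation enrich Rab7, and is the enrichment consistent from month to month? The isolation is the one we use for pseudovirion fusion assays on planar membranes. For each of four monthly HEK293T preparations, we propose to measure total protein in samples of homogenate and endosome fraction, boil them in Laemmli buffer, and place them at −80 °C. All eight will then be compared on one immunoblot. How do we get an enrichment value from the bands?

Within the linear range of detection, a background-subtracted band has intensity

I = k × c × L,

where L is the total protein loaded, c is the amount of Rab7 per unit protein, and k covers transfer and detection. Lanes on one evenly transferred blot share k, so it cancels:

Enrichment = (I of fraction / L of fraction) / (I of homogenate / L of homogenate).

Storage would matter if it changed a term in this expression. Freezing does ruin endosomes intended for supported membranes, which turn out malformed and bind particles without supporting fusion. That measurement depends on a functioning bilayer. These samples, however, are boiled in Laemmli buffer before they reach the freezer. Nothing in the expression requires a bilayer or active lipids and proteins, and denatured Rab7 remains detectable after frozen storage.

Keep the samples at −80 °C as proposed. When all four pairs are ready, thaw and mix them, load equal amounts of protein, and compare the four ratios of fraction to homogenate band intensity.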